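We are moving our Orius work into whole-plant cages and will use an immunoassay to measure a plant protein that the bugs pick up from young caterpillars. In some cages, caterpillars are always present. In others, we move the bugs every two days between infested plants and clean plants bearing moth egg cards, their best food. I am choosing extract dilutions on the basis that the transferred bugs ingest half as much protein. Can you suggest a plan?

Plan for about 15% of the intake. Egg-fed bugs can largely wait out two days among poor prey, eating roughly a third as much as bugs that never get anything better. Multiply that feeding ratio, about 0.3, by the half of their time spent with caterpillars. Dilutions chosen for 50% could push readings below your quantification limit.

The ratio is tentative, and body residues also depend on digestion and sampling time. Pilot several cycles, count surviving caterpillars against predator-free cages, and test less diluted extracts before fixing the protocol.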